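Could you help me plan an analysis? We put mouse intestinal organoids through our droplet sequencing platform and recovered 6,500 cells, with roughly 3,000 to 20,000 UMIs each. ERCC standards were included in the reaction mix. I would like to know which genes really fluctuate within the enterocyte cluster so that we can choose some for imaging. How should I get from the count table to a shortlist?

Start by removing the ERCCs, and do not fit a noise curve to them. In droplets they can scatter much more than endogenous transcripts, whose technical noise is almost Poisson after allowing for depth. Their curve could hide your abundant imaging targets. A curve through the enterocyte genes would swallow real variation too.

1. Total the endogenous UMIs, N_i, in each of your n enterocytes.
2. From a gene's counts k_i, compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), without logging anything.
3. Take V = M as technical noise and rank by V/M.
4. Compare those ratios with repeated Poisson(N_i × M) simulations to control the false discovery rate.
5. Favour large effects, checking that abundant candidates also exceed about 1 + 0.01μ, where μ is their mean count.

Experience differs between labs, so confirm that weak genes sit near V = M on logarithmic axes, ideally alongside a homogeneous RNA control. Do not refit when strong genes climb above it in cells. Your imaging will help distinguish biology from variable lysis.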